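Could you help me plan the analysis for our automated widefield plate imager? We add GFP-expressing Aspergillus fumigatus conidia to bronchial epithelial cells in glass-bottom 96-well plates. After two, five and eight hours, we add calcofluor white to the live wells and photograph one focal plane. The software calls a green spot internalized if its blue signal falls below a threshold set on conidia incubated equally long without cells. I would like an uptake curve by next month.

Build the curve from conidial position, because your threshold could greatly inflate it. Conidia cultured with epithelial cells can stain weakly while still outside them. Your controls match the incubation time but miss this effect. One focal plane cannot settle the matter, since conidia resting on cells can appear internal.

1. Keep GFP to locate all conidia, and hold serum constant.
2. Fix wells at each time, then label membranes with far-red wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. Move to a confocal microscope and collect z-stacks through the whole monolayer.
4. In orthogonal views, call a conidium internal only if it lies completely within the cell boundary.
5. Score 100–200 cell-associated conidia per well, with three wells in each of three independent experiments.
6. Plot 100 × internal / (internal + surface-bound), which is a percentage of cell-associated conidia.

Include macrophages as a positive control. Return to the plate imager only if it resolves separate bright and dim populations and agrees with parallel stacks, including at an early time with negligible uptake.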